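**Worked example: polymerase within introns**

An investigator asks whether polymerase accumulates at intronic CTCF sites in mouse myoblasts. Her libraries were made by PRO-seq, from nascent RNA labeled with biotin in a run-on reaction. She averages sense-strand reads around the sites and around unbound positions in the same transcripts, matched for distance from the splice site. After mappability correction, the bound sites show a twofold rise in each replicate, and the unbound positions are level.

The usual approach is to compare the two averages directly, and its flaw appears when reads come from fragmented chromatin. In ChIP-seq, CTCF sites can release enough extra DNA to make a two- to threefold bump, even with flat IgG and control profiles. There, one must compare ChIP reads per input read at both sets of sites, exclude an input dip, and confirm any excess independently or with knockout cells.

These reads, however, come from nascent RNA. The signal does not depend on recovering sheared DNA, so that bias is absent, and dividing by chromatin input would only introduce it.

The investigator should therefore go ahead with the direct comparison. For each site, she counts sense-strand reads in a central window and in flanks of equal combined width. She compares the summed center-to-flank ratios between bound and unbound positions, resampling genes to obtain a confidence interval. As always, she checks that neither a few loci nor transcription starting within the intron explains the peak. If it holds, she can report accumulation of engaged polymerase, consistent with pausing.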